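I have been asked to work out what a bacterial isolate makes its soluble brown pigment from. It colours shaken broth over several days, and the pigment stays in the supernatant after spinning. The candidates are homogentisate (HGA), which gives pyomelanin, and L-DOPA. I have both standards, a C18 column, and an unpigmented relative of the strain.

My instinct is to harvest a good dark flask, but I am measuring the precursor, and that can be nearly gone while the broth is still darkening. HGA probably oxidizes quickly while its products go on polymerizing. A late sample might show only L-DOPA, which unpigmented cultures can also contain, and I would name the wrong pathway.

So my first job is a pilot flask to find when browning starts, by eye or from the absorbance of filtered supernatant at 400 nm. In the real run I will collect at the very first colour, without giving it a few more hours. I will also bracket that moment at intervals of 12 h or less, since half a day either way can cost most of the signal. If I get only one injection, the first-colour sample goes in.

I will spin each sample straight away at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store it at −20°C. On the day, I will dilute threefold in 10 mM acetic acid, filter at 0.45 µm, and inject 20 µL onto the C18 column (4.6 × 250 mm, 5 µm). The eluent is 90% 10 mM acetic acid and 10% methanol at 1 mL/min. I will watch 290 nm for HGA and 260–280 nm for L-DOPA. HGA should elute near 8.7 min, but my standards decide, and I will confirm peaks by spiking.

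The unpigmented relative gets the same schedule. For firm proof, I would want an *hppD* deletion to remove both HGA and colour, and complementation to restore both.

The timing evidence comes mainly from one *Aeromonas* strain, so my own time course matters. If a brown sample lacks HGA, I will look earlier before ruling out pyomelanin.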